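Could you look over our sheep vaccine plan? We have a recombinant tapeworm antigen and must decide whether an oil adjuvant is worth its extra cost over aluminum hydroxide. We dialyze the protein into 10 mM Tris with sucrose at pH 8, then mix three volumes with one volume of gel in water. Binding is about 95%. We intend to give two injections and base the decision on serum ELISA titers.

I would add salt before committing any sheep. Alum in a buffer like yours can underperform despite high binding, so you might pay for oil unnecessarily.

1. Calculate ionic strength after mixing, using I = ½Σcz² for ion concentrations c and charges z. Yours is about 4 mM, far below physiological.
2. Aim for 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8 in the finished vaccine. At your mixing ratio, the protein solution needs about 187 mM NaCl.
3. Check for precipitation, desorption and lost epitopes. A drop to 70–80% bound is tolerable, whereas very poor binding is a warning. Use one mixing and holding schedule throughout.
4. Pilot the old and new buffers with equal aluminum at three antigen doses covering a hundredfold range, plus antigen alone. The case for salt rests on limited mouse evidence, so sheep may differ. If a pilot is impossible, take the NaCl formulation.
5. Advance whichever gives better antibody responses across doses, and compare it with oil after both injections.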